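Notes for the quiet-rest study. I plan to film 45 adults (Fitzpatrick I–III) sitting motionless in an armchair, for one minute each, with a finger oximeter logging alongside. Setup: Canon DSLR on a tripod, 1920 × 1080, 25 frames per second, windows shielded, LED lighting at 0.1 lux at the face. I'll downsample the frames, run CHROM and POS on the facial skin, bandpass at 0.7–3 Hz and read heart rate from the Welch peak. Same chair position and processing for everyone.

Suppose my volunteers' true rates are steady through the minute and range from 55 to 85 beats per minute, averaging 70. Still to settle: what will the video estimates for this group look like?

The video estimates will probably be mostly noise. They will scatter across the 42–180 beats per minute that the filter allows and show little agreement with the oximeter.

The cause is the lighting. At 0.1 lux, the face is about as dim as it would be in moonlight, and a few thousand times dimmer than in an office. The pulse changes skin colour by only a few tenths of a percent. At 25 frames per second, exposure cannot exceed 40 milliseconds, so even with a wide aperture each pixel collects roughly a few photoelectrons, comparable to its read noise. Raising the ISO adds no photons.

Could downsampling and a minute of still footage rescue it? Averaging might recover something from raw sensor data, but the camera denoises, quantises and compresses the video first, discarding much of the faint colour variation that CHROM and POS need.

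The Welch spectrum will still have a highest point, so everyone will get a number. Slow drift would favour the bottom of the band, while flat noise would pull the mean towards 110. Even a mean near 70 would not show that individual pulses had been measured, and identical processing only gives everyone the same problem.

I'll raise the lighting to roughly 300–500 lux with flicker-free LEDs, lock exposure and white balance, and check a few volunteers against the oximeter before filming all 45.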